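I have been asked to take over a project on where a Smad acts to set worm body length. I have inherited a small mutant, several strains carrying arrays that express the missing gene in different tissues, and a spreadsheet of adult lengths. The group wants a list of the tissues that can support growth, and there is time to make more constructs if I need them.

These numbers arise when a borrowed promoter supplies the Smad and carriers are compared with siblings lacking the array. Each value therefore reflects the promoter as well as the tissue. In particular, rol-6 and dpy-7 can drive enough hypodermal expression to correct a collagen mutant while leaving a Smad mutant short. Their cycling with molts might explain this, but that is untested.

I therefore need elt-3 as my main hypodermal driver, preferably in a null background. The same cassette under its native promoter will show how much rescue is attainable.

Before crossing off any tissue, I also need combinations. I will compare pharyngeal expression from myo-2 plus marg-1 with and without each ineffective hypodermal construct. Something that does nothing alone can add considerable length there.

For several lines each, I will compute 100 × (transgenic mean / sibling mean − 1) once all animals are laying. My list will show which tissues can contribute, without establishing normal requirement. Reports on the promoters conflict, so I should compare them directly using one allele and cassette.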